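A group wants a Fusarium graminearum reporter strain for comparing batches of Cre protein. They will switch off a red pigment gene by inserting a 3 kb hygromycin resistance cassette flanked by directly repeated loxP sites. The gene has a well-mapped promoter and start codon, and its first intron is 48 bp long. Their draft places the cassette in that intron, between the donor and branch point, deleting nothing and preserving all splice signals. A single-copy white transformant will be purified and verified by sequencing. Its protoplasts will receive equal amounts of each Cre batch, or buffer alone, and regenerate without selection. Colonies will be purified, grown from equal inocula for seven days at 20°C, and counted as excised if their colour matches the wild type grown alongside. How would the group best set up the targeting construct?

The reporter has to be white before excision and fully red afterwards. The first requirement is well covered. A 3 kb cassette with its own transcription signals should disrupt the gene, and any leaky transformant would be rejected when a white one is chosen. Sequencing and single-copy integration exclude tandem arrays, while colony purification deals with mixed nuclei. Standardised growth beside the wild type limits environmental variation in pigment, and buffer alone measures spontaneous cassette loss.

The second requirement depends on an allele that nobody will have tested. Cre leaves one 34 bp loxP site behind, so the 48 bp intron becomes at least 82 bp. Fungal introns of that length exist, but this one would have grown by about 70 percent, with all the extra sequence between donor and branch point. The insert can also form a hairpin and, in one orientation, contains a donor-like GTATGC. Preserving the original splice signals therefore does not guarantee efficient splicing, though laboratories have had mixed results on whether such a scar impairs gene function.

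If the intron were retained, those 82 bases would shift the reading frame. Correctly excised colonies would then be pale or white and be scored as unexcised. Even a partial defect matters when the criterion is a match to wild-type colour. Every Cre batch could appear inactive, and the buffer control would offer no clue why.

The mapped promoter and start codon offer a site that avoids splicing altogether. A cassette in the untranslated leader should separate the promoter from the coding sequence, and excision would leave both the protein and its introns untouched. The remaining loxP could still reduce translation, particularly in the orientation that introduces upstream ATG codons, so this site is a better bet rather than a certainty.

The group should place the cassette between the transcription start and the start codon, with both loxP sites in the orientation that has no ATG on the sense strand. Before comparing batches, they should confirm that one sequence-verified excised derivative matches wild-type colour.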